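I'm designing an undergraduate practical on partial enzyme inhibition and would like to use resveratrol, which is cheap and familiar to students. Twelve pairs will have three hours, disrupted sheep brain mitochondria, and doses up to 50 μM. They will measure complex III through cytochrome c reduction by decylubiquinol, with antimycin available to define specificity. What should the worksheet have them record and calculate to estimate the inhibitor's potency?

Before writing it, consider that your test substance has redox chemistry of its own, and that the enzyme's activity is never observed directly. It is inferred by removing whatever continues under a blocker. This works as long as blocking the enzyme leaves the other reactions at their former speed. A competing reaction may instead use the substrate that the enzyme no longer takes, inflating the correction.

Around your top dose, resveratrol can increase the antimycin-resistant rate in brain mitochondria without reducing the overall rate. Nonspecific electron transfer is probably responsible, but the evidence is limited and your threshold may differ. All twelve pairs could draw a convincing curve and assign a potency to inhibition that nobody has demonstrated. Putting resveratrol in the blanks would not save them.

Have the worksheet ask which rate changed before it asks for any potency. Give it three columns for each dose, including vehicle: initial rate without antimycin, initial rate with it, and the difference. Students should draw all three on one set of axes in absolute units, and fit an inhibition curve only if the total declines over a stable background.

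Try this yourself on several preparations first. If a rising background accounts for the loss, choose another compound for teaching potency, or make the expected answer: "The antimycin-sensitive rate fell because the insensitive rate rose, which suggests nonspecific electron transfer and does not establish inhibition."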